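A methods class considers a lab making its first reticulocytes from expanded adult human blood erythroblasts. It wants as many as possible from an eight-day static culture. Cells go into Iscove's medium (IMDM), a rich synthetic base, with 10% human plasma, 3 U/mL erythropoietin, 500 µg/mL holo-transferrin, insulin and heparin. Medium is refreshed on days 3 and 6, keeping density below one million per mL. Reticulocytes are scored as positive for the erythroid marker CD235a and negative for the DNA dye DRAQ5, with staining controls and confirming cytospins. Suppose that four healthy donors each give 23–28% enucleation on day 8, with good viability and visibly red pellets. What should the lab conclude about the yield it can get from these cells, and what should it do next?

Four donors landing between 23% and 28% tempts me to call a quarter the natural yield of these cells. But all four went through the same recipe, so their agreement could just as well reflect a shared limitation. I also know, as background, that adult erythroblasts can enucleate at well over 60% in culture.

Could the measurement be low? Staining controls and cytospins make a large gating error unlikely. Could the cells be short of iron? Abundant holo-transferrin and red pellets argue against that. Crowding and gross starvation fit poorly with the low density, refeeding and good viability, and 3 U/mL is an ample erythropoietin dose. I see little reason to add more of these ingredients.

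Timing survives, since a single reading cannot distinguish a plateau from a rising curve. Still, the lab wants its cells by day 8, so waiting would be only a partial answer.

That leaves the ingredient I have been treating as neutral. Most of this culture is IMDM, which was designed to support rapid growth and contains glucose and many amino acids well above blood levels. These cells need to stop dividing, shrink and expel a nucleus. A medium can keep them alive and making hemoglobin while suiting that last step poorly, and nothing observed excludes this. It is only a hypothesis, but replacing much of the base with plasma would test it cheaply, albeit without separating less IMDM from more plasma.

Such a change could raise the percentage while costing divisions or killing nucleated cells. I would therefore judge it by absolute reticulocytes per input erythroblast.

I am confident the lab should report about 25% as this protocol's day 8 result, with the cells' ceiling still unknown, though I am much less sure which change will help. Next it should split each donor's cells at the day 3 feed among 10%, 50% and roughly 90% heparinized plasma, holding supplements and density constant. It should count on day 8, keep a portion until day 11 to expose simple delay, and adopt whichever medium yields most.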